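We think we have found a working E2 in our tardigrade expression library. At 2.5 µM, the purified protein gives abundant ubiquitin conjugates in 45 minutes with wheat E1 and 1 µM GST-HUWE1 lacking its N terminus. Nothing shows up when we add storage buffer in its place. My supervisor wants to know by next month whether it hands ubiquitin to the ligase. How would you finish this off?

Start making the catalytic cysteine-to-alanine mutant today. On limited evidence, this kind of HUWE1 construct can build conjugates even with an E2 variant that cannot accept ubiquitin, so your buffer comparison cannot prove a handoff.

Purify both forms alike and check folding. With E1, ubiquitin and Mg-ATP alone, confirm that only wild type acquires ubiquitin, seen as a gel shift lost on reduction. Then compare equal doses with HUWE1. If only wild type makes conjugates, answer yes. If the mutant does too, transfer remains possible but unproven, so try shorter incubations or full-length ligase.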